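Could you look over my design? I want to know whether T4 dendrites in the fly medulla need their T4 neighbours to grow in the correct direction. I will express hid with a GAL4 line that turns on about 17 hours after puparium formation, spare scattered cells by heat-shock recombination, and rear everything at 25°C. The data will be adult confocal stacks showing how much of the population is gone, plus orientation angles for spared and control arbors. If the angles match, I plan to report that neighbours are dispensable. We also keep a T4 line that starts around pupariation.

Find out how much of the neighbouring dendrite is present during growth, from about 36 to 72 hours after puparium formation. Adult stacks cannot tell you, because both of your lines should look almost completely ablated by then. With the later line, expect around half the dendritic signal to remain when growth finishes. With the earlier one, expect about a quarter at 48 hours and a seventh at the finish. These figures are approximate and thinly supported, so get your own.

1. Coexpress membrane GFP with hid. Prepare controls carrying the same driver and GFP without hid.
2. Dissect both genotypes at matching ages across the growth period, for example 36, 48 and 72 hours, and as adults. Counterstain the neuropil.
3. In the same dendritic region and at the same depth, divide mean GFP by mean counterstain. Divide the ablated value by the control value for that age to get the fraction remaining. This includes any fluorescent debris as well as living dendrites.
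4. Confirm apparent loss with an independent T4 label, such as a LexA-driven reporter. Cells that GAL4 has not reached make no GFP and could be mistaken for missing cells.
5. If much remains, move to the pupariation line and repeat the measurement. It removes far more during growth, although you will recover fewer isolated survivors.
6. Give the sparing heat shock after T4 cells begin emerging but before your chosen driver turns on.
7. Inspect neuropil layers and input targeting. Killing T4 and T5 together from late larval life prevents the lobula plate from forming, and starting near 18 hours still disturbs its layers.

Use the line that leaves the least during growth while giving you intact tissue and enough arbors, which will probably be the earlier one. Normal angles support independence only for the hours when neighbours were largely gone. If plenty remains throughout, report a partial ablation and conclude nothing from matching angles.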